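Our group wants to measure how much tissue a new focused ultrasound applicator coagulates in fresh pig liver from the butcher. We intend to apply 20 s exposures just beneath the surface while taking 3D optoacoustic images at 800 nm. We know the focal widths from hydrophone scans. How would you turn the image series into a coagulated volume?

Check the time courses before thresholding on signal gain. In ex vivo mouse brain at 780 nm, the focus rises and then falls mid-exposure, sometimes gaining less than its surroundings. Even there labs report different outcomes, and liver at 800 nm is an open question.

Make a few test spots, one below damaging heat, and compare histology with focal, bordering and untreated traces. Untreated liver should read flat, and only coagulated spots should fall before shutoff.

Then calculate voxel changes relative to a 10 s baseline median, rejecting voxels that fall immediately. Average over concentric, focus-shaped ellipsoidal shells and fit exponential heating curves to the exposure period only. Flag shells that rise beyond noise yet fit badly, starting at R² < 0.95 and adjusting against histology. The outermost one's inner and outer lateral radii give a range through V = (4/3)πhr³, where h is axial over lateral focal width. In brain this is approximate and often one shell short.

Use it if falls track coagulation in your liver. If they don't, size the lesions by cutting them.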